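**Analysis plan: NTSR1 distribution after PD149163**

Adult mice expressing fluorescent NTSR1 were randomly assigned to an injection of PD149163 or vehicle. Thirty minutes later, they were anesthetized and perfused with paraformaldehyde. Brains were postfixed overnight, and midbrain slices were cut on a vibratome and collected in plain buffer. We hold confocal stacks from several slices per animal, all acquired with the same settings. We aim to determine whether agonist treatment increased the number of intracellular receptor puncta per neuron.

Compare puncta per neuron directly between the agonist and vehicle groups, using the existing stacks and treating each mouse as one observation.

Slice preparation can compromise such counts when tissue is cut alive. Cutting probably releases neurotensin, which drives receptors inward before the experiment starts, and living slices are therefore held in 1 μM SR48692 until imaging. These brains were fixed before they met the blade. Fixed cells cannot internalize receptors, so collection in plain buffer was appropriate and no antagonist step is needed.

The analysis will proceed as follows.

1. Code the files so that the analyst cannot see treatment assignments.
2. Select matching midbrain levels from every animal. Exclude folded, torn or poorly fixed tissue using criteria written down before decoding.
3. Sample labeled neurons systematically, accepting only cell bodies contained entirely within the stack. Do not choose cells by how punctate they look.
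4. Outline each cell's cytoplasm, leaving out the plasma membrane and nucleus. Count vesicle-sized puncta with one size range and one threshold rule for all images, and check a random subset by eye.
5. Average the counts across neurons to obtain one value per mouse. Cells from the same animal share an injection and a perfusion, so counting them as independent would overstate precision.
6. Decode the groups and calculate the agonist mean minus the vehicle mean. Report this difference with its 95% confidence interval and a Welch's t test, and plot every animal.
7. Repeat the comparison with counts divided by cytoplasmic volume, to check that cell size does not explain the outcome.

Some puncta are expected in vehicle animals, and these provide the proper reference for resting distribution and handling. A higher count in treated mice will be read as consistent with agonist-induced internalization in the living animal at the sampled time.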